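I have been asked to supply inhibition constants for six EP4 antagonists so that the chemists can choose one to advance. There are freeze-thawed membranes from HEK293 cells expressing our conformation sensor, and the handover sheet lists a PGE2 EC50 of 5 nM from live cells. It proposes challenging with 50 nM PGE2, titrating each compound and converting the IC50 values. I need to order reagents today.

Ordinarily I would put the listed EC50 into Kb = IC50/(1 + [agonist]/EC50), but that assumes affinity survives cell disruption. With prostanoid receptors it often does not, even for an unamplified sensor in unchanged buffer. I should budget for a membrane EC50 10 to 30 times higher, or 50 to 150 nM. The divisor would then be 1.3 to 2 instead of 11, so the sheet would make the compounds look about five to eight times too potent in membranes.

The agonist curve therefore comes first.

1. I will prepare eight half-log PGE2 dilutions from 1.5 nM to 5 µM, checking solubility.
2. On a spare aliquot, I will apply 50 nM and then a saturating dose. With fractional response f and a unit Hill slope, EC50 = 50 nM × (1 − f)/f. If f were 0.25, I would recentre on 150 nM.
3. I will run live cells in parallel and require saturation in both before scaling. Support for the shift comes from a single laboratory, and others' findings vary, so only my measured EC50 goes into the conversion.
4. I will look at unscaled baselines and response sizes, since a sensor that is already active may stay flat at any dose.
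5. I will compare Schild plots for one antagonist in both preparations. Antagonist affinity can also fall, perhaps tenfold, so even a correct membrane Kb may not describe cells.
6. If the chemists want G protein confirmation in permeabilized cells, I will titrate GTP from around 1 µM, subtract the GTP-only signal and make sure apyrase eliminates signalling. Scarce GTP could conceal weaker binding by stabilizing receptor–G protein complexes.

Each constant will go out with its preparation stated beside it.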